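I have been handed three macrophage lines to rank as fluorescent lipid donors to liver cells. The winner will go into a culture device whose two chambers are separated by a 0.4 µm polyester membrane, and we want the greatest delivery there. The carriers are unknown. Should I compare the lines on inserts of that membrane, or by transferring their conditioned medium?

An unknown cargo facing a selective barrier makes me pause, since whatever cannot cross goes unmeasured. These pores may retain large vesicles or droplets. If I were asking whether transfer needs contact, inserts could give a false answer, and I would pair them with unfiltered medium.

Some lipid may well be retained here too. But the device has the same membrane, so that lipid is no use to us. Unfiltered medium could even favor a line whose output would never reach the second chamber.

I will use the inserts, match donor-to-recipient ratios to the device, and rank the lines by background-subtracted recipient fluorescence. I will report the result as delivery across this membrane.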